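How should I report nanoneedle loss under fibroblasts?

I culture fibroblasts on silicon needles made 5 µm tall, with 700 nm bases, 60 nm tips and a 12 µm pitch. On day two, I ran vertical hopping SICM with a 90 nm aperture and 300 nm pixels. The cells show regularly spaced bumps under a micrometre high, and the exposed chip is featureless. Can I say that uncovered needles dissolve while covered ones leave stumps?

You cannot conclude that yet, because intact needles could produce both observations.

It is tempting to assume that a pipette renders every needle at full height, only fatter. That requires the needle to reduce the current to the setpoint. Beside a nearly parallel wall, the current changes so little that the pipette may carry on down to the chip. Likewise, your bumps could be stumps, or collars of membrane around needles whose protruding ends went undetected.

Start with the geometry. For height H, the wall angle is arctan[(base − tip)/(2H)]. Yours is arctan(640/10000), about 3.7° off vertical. Combined with a tip narrower than the aperture and one fifth of a pixel, that predicts a nearly blank scan. Reducing pixel size helps you hit tips but does nothing for wall sensitivity.

The most useful change is to lean the pipette, together with its hopping axis, so that it approaches the walls more squarely. Try θ = 30° above the chip. A shallow approach may also fit under a water-immersion objective, which helps you find cells on opaque silicon.

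Plan for hops greater than H/sin θ, here 10 µm, and confirm that your actuator has the travel. Each needle will shadow about H/tan θ, or 8.7 µm, so turn the chip and rescan for the far sides.

Do not measure the steps you see in the raw image directly. Correct the slope and transform to chip coordinates, where height equals w sin θ + u cos θ. Here w points backward along the pipette, and u points upward at right angles to it. Verify pitch and shape by electron microscopy, and scan a calibration grid at 30°, as noise may be higher.

This behaviour rests on few observations. No critical angle is known, and lateral contact has not been excluded. Validate your aperture, setpoint and pixel size on an unused chip, then examine it for breakage.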